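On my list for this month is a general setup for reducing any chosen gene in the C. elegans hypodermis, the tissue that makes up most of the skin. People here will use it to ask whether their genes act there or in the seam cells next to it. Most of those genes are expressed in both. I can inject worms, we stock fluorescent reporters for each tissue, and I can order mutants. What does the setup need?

Most people would grab the standard dpy-7 promoter and cross everything into an RNA transport mutant, assuming that silencing always travels. That spends time on crosses and leaves a real risk in place. Native dpy-7 is weakly on in dividing seam cells, and blocking import can't protect a cell that makes the RNA itself.

Besides, in C. elegans a GFP hairpin expressed in the hypodermis silences GFP strongly there, while scm::GFP in the seam looks as bright as ever. So my default will be an ordinary strain with dpy-7syn1, the hypodermis-only version of the promoter. Not every lab sees the same spread, and a spared reporter doesn't establish a spared endogenous gene, so the checks belong in the procedure.

First, I'll clone the promoter, an outron (a leader that trans-splicing removes), a few hundred base pairs of target exon, srf-3a intron 5, the inverted target fragment, and the p10 3′UTR, in that order. GFP will be my first target.

Second, I'll inject it with a red co-marker into worms with GFP in both tissues, preferably single-copy, since a bright multicopy reporter might conceal partial knockdown.

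Third, I'll compare carriers with non-carrier siblings of equal stage, holding the exposure constant and below saturation.

Fourth, I'll act on the pattern. An unsilenced hypodermis calls for new lines. Two dim tissues call for a retest in a sid-1 mutant, which can't take in silencing RNA. If the seam alone recovers, the RNA was traveling, and we'll adopt that background. If both stay dim, leakage is likely, so I'll verify the promoter or cut the transgene dose.

Finally, when only the hypodermis dims, we'll swap in real genes. For any claim that needs an unaffected seam, we'll count that gene's seam transcripts by single-molecule fluorescence in situ hybridization and use the lines in which they hold steady.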